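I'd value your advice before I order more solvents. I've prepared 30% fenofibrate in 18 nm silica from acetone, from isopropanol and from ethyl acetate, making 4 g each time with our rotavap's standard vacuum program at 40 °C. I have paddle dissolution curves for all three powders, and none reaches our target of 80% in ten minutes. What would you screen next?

Change the temperature first, as it can matter more than the solvent. All your batches evaporated cool, which probably let fenofibrate crystallize before reaching the pores.

Repeat the ethyl acetate preparation at 30%, with the apparatus vented, and boil it at atmospheric pressure (77 °C). Simply warming the bath under vacuum leaves the slurry cool. Once the visible liquid has gone, apply less than 10 mbar for 30 minutes and test for residual solvent. Compare both ethyl acetate powders by diffraction and two-hour non-sink dissolution before considering less drug.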